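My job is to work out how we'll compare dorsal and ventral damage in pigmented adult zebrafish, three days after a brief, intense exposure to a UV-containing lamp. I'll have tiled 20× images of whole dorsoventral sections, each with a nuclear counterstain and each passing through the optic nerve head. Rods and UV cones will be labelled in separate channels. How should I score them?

Before scoring two regions I need a line between them, and these images offer an obvious one. But conspicuous doesn't mean central. A divider displaced toward one end hands a strip of that half to the other, along with whatever happened in the strip.

Here the nerve lies ventral of centre, and the strip it gives away can hold most of the rod lesion. Using it, I could report dorsal rod damage when the bulk is ventral. I'll divide at the midpoint of the arc and record the nerve only for reference.

For each section, I'll trace the full length L from the ventral margin and mark the lesion's ventral and dorsal borders, a and b, separately in each channel. UV cone borders are sharp. For rods I'll require at least 50% less rhodopsin than at matching unlesioned positions. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). I'll compare them within each fish as percentages of L/2.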